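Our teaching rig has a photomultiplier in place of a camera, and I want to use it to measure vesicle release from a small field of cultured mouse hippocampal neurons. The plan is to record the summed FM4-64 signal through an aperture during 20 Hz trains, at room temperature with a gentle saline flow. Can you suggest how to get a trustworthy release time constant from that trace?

A photomultiplier counts light from membrane-bound dye whether or not its vesicle has already fused. Your time constant could therefore include a delay in dye removal, however quickly you sample. At this frequency and temperature, hippocampal cultures lose FM4-64 more rapidly when Captisol is there to scavenge it. Nobody should take that as universal, since the comparison is qualitative and laboratories differ in what they find.

Test your rig with four interleaved sets of coverslips. Use FM4-64 loaded at 15 μM and the less membrane-retentive FM2-10 loaded at 100 μM, changing filters between dyes. Record each in plain saline and in 1 mM Captisol maintained through washing and destaining. After background subtraction, compare the proportion of signal lost each second.

Fit plain-saline traces if the four sets are indistinguishable. Improve dye removal if FM2-10 still wins in Captisol, and check release with pHluorin if Captisol hastens both. When its only effect is to bring FM4-64 level with FM2-10, make Captisol saline the standard solution for this measurement.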